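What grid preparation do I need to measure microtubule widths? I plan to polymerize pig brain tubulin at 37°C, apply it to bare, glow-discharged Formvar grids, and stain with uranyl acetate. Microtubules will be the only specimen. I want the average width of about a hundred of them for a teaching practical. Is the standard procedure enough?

**Best answer:** Standard preparation lets microtubules stick to the Formvar itself, which is a flaw when you want to know whether they bind particles mounted there. Chance contacts then look like interactions, so you would block the film and compare your particles with latex beads blocked the same way.

Your grids carry only microtubules, and you are not interpreting any contact as binding. Adhesion simply holds your specimen in place. Prepare the grids as usual, with no serum or beads, and measure straight, well-separated stretches at a calibrated magnification.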